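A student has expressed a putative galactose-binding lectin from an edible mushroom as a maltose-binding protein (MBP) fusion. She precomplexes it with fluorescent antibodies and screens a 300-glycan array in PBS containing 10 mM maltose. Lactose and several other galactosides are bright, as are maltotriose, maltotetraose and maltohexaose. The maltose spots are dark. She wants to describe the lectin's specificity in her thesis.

MBP binds maltotriose and longer maltodextrins more tightly than maltose, so the tag can light up these spots even in maltose buffer.

**1. Why is 10 mM maltose, about 10,000 times its Kd, insufficient?**

Saturation in solution does not guarantee blank spots. Maltose faces stronger printed ligands, and dense printing and antibody clustering probably add avidity.

**2. What should she change?**

She should switch to maltotriose, using 10 mM during a 15-minute preincubation and binding, and 1 mM in every wash. Competition weakens single-site affinity by 1 + [competitor]/Kd, so maltotriose (Kd near 0.16 µM) is about six times as effective as maltose (near 1 µM).

**3. Which signals can she then report?**

She can report glycans positive in all replicates and negative with equimolar, identically detected MBP plus maltotriose. The recipe has only qualitative support, so she should confirm that MBP alone binds maltodextrins without competitor and loses them with it. Maltotriose could also mask real α-glucan recognition, and testing that requires changing or removing the tag.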